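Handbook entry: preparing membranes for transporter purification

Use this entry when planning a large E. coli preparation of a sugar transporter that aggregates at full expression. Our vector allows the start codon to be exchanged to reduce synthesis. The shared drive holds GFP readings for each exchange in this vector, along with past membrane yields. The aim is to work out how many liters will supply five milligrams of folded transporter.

Those readings came from GFP's coding sequence. On the transporter, codon strengths may differ severalfold and reorder, even in this vector.

1. Randomize all three bases of the transporter's start, because a GFP shortlist can exclude useful variants.
2. Screen about 100 colonies for folded transporter per culture volume against the parent. This gives roughly 99% odds of a hit if three codons suffice.
3. Sequence, rebuild and retest the leaders to exclude chance results.
4. Divide five milligrams by the confirmed purified yield per liter, since that figure reflects your protein.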